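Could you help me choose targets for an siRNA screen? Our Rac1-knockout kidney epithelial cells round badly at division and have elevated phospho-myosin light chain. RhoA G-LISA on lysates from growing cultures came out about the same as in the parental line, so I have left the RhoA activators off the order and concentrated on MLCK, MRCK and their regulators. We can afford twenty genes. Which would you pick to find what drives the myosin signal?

Hold the order until you have measured RhoA in G2. Rac1 loss can raise its activity just before mitosis, and growing cultures dilute that signal with cells in other phases. A doubling in 15% of cells would read as only 1.15-fold.

Prepare both lines three ways, with matched density and serum: asynchronous with vehicle, at G1/S by double 2 mM thymidine block, and in G2 with about 9 µM RO-3306 for 16–20 hours. Confirm enrichment by DNA content. Lyse the G2 dishes on ice as the block ends, because knockouts may enter mitosis sooner after release. Equalize protein and compare genotypes within each condition across three independent experiments, blotting for total RhoA and phosphorylated and total myosin light chain.

If a G2 excess appears, put RhoA activators, including GEF-H1, on the order and score the screen in G2. Check that Y-27632 restores rounding in unsynchronized cells, since arrest can alter signaling. Evidence for this timing comes from one cell model, so inspect G1/S too. If every fraction matches, your current targets become more reasonable.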